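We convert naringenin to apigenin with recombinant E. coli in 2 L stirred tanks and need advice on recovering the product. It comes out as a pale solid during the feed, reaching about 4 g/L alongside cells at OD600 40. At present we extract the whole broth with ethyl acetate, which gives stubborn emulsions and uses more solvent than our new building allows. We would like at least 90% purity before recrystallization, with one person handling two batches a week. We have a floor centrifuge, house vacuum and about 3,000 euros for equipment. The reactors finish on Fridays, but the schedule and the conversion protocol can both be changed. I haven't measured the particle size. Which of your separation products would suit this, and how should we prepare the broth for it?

I don't sell equipment, but you probably need very little. Your apigenin is already solid, so I would grow crystals large enough to catch and rinse the cells away.

1. Check the broth under a microscope, and try 50 mL on 10 and 25 µm polyester mesh. Assay the cake and filtrate.
2. If the crystals are too fine, slow the feed and use the gentlest stirring that maintains oxygen. Let the product nucleate by itself at first, since seed can worsen filtration, probably by spreading growth over many small particles. If that fails, try about 20 mg/L of seed just as the broth saturates, and compare filtration time and recovery with an unseeded batch.
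3. Harvest fresh, ideally by moving finishes to Monday and Thursday, because lysed cells blind filters.
4. Filter through a 15 to 20 cm Büchner funnel under light vacuum. Reslurry twice in 200 mL of water, dry, and assay by weight against a standard, since HPLC area purity misses biomass.

The funnel, flask and mesh should cost a few hundred euros. If the mesh clogs, try spinning at 100 to 300 g for a few minutes, which leaves most cells suspended.

If the particles stay fine or purity falls short, pellet everything, resuspend cold, and dissolve the apigenin with NaOH at about pH 11. Promptly spin out the cells, acidify to pH 5 to 6, and wash the precipitate. Trial this on 50 mL first, because alkali releases protein and prolonged exposure degrades the product.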